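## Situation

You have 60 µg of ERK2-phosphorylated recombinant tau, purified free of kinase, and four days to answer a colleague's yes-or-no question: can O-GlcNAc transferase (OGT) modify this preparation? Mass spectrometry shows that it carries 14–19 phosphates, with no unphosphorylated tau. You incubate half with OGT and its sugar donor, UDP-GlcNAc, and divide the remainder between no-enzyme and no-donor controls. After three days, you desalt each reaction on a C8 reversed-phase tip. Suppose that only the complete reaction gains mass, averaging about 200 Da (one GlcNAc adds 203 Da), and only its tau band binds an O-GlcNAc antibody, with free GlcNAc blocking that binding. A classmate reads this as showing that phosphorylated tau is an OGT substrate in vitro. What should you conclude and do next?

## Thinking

Let's trace where that 200 Da comes from. It is a difference in average mass between populations of tau recovered from a tip, so it could reflect added sugar, some other addition, or a change in which molecules were recovered.

Two or three extra phosphates would weigh about the same, and the preparation already spans 14–19. But the kinase has been removed and no ATP was supplied. Selective recovery of heavier forms, oxidation over three days or salt adducts should also affect the controls, which went through the same incubation and desalting. None would explain antibody binding that needs both enzyme and donor.

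Could the sugar merely be sticking to tau? Intact UDP-GlcNAc would add about 607 Da, and it is equally present in the no-enzyme control. A loose complex is also unlikely to survive both reversed-phase desalting and a denaturing gel. The antibody might recognize something else, but the signal is at the tau band and free GlcNAc blocks it. Competition alone would not prove much, yet here an independent mass measurement agrees.

The more interesting escape is that OGT modifies only unphosphorylated molecules. None were detected at the start, and a trace population could not plausibly carry enough sugar to shift the whole average by one residue. A contaminating phosphatase might create such molecules during the incubation, but stripping 14 phosphates removes over 1,100 Da, and we see a net gain. So that fails too.

An average of one GlcNAc does not mean every molecule carries exactly one, and we haven't learned the sites or whether phosphorylation slows the reaction. Your colleague asked for none of that, though, and the classmate's reading doesn't claim it.

I'm confident the classmate is right: this phosphorylated tau preparation is an OGT substrate in vitro. No further experiment is needed, so use the remaining day to send your colleague a yes, with the spectra and blot.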